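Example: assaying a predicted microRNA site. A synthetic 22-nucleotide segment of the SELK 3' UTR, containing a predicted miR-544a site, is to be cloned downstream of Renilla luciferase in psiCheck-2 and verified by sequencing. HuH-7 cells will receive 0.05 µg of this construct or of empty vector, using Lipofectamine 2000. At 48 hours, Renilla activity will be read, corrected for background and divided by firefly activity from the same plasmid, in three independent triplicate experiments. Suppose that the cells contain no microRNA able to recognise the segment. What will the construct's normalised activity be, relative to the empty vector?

Renilla light output reports the amount of active enzyme, which depends on transcription, messenger stability and translation. Firefly is expressed from a separate cassette on the same plasmid, so the ratio largely removes differences in transfection and cell number. The insert lies after the Renilla stop codon and leaves the enzyme itself unchanged. Without a microRNA that recognises it, any difference must come from another property of the added sequence.

One possibility is that the segment contains a destabilising element, a protein-binding site, or a cryptic splicing or polyadenylation signal. Such an effect would not be cancelled by firefly normalisation and could resemble microRNA repression. However, it would require a functional element within just 22 nucleotides, and nothing given suggests one. The added length alone is negligible, and the vector's own polyadenylation signal remains in place.

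Differences between plasmid preparations could also alter expression, but they should affect both luciferases similarly, because the two genes enter each cell together. Any remaining difference is likely to be comparable to ordinary assay scatter.

The construct's normalised activity should therefore be about the same as that of the empty vector, approximately 1.0 or 100%, with variation of roughly 10 to 20%. A predicted site does not repress by itself. Its responsiveness could then be tested by adding a miR-544a mimic and comparing the construct with a seed-mutated version.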